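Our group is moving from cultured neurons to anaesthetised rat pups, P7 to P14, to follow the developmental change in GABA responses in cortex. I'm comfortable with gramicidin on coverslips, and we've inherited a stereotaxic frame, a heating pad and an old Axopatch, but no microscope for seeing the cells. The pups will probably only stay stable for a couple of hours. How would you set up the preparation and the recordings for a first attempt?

I would patch blind, which needs only a dissecting scope or loupes for surgery and a stable micromanipulator. Start around P10, and get a few whole-cell recordings before adding gramicidin.

1. Use isoflurane, about 3% for induction and 1 to 1.5% for recording, adjusted to reflexes, with local analgesia. Urethane at 1 to 1.5 g/kg is a good terminal alternative if approved. Both affect GABA receptors, so stick with one across ages.
2. Keep the pup at 36 to 37 °C, give warm subcutaneous saline and watch its breathing.
3. Cement a head bar to the skull, which is too soft for ordinary ear bars. Make a craniotomy under 1 mm, nick the dura and cover with 1.5 to 2% agarose.
4. Use 4 to 6 MΩ pipettes with KCl, and try 80 µg/mL gramicidin, freshly sonicated into warm internal. If expelled gramicidin spoils sealing, front-fill with clean solution, though this slows perforation.
5. Enter at 100 to 200 mbar, drop to about 25 at 150 µm, and advance in 2 µm steps. Release when resistance rises and pulses with the heartbeat.
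6. Monitor access from sealing, and start once it settles below 100 MΩ. In mouse cortex, good patches get there in about ten minutes with this mix. Rat pups may differ, so time your first few and set a cutoff for changing pipettes.
7. Evoke responses with a nearby stimulating electrode under glutamate blockers. Correct for series resistance. Reversal near 0 mV means rupture.

Have everything ready before induction, mix the gramicidin just before patching, and expect about one cell per pup. If perforation takes too long, cell-attached recordings will show whether GABA drives or suppresses firing.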